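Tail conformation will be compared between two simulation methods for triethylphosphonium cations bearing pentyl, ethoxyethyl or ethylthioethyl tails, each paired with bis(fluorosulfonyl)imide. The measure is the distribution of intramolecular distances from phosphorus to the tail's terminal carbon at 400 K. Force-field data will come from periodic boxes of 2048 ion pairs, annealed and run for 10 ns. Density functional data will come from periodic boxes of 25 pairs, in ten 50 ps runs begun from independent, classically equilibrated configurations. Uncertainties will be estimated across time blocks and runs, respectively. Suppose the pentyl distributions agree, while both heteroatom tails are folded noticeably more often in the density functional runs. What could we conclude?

Besides the energy model, we have changed box size and sampling time. At roughly 0.5 nm³ per pair, 25 pairs give a box about 2.3 nm wide, while an extended tail reaches only about 0.65 nm. A cation cannot touch its own image. Longer-range packing is constrained, but it would have to favour folding in both heteroatom tails while sparing pentyl. That is unlikely for such short tails at comparable densities, and a 25-pair classical run could check it cheaply.

Now, 50 ps allows only limited torsional transitions, even at 400 K, so we may retain some memory of the classical starting structures. Would that cancel across tails? Not necessarily, since their barriers differ, and the pentyl agreement could be partly inherited. But this memory pulls us toward the force-field distribution, so it would tend to hide a difference. We also have 250 starting cations across ten independent runs.

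Provided the excess exceeds the between-run uncertainty, we can conclude that the density functional model favours folded ether and thioether tails more than this force field does, possibly by more than we measured. Torsional parameters or missing polarisation are plausible causes, although the comparison alone does not tell us which method better matches the real liquid.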